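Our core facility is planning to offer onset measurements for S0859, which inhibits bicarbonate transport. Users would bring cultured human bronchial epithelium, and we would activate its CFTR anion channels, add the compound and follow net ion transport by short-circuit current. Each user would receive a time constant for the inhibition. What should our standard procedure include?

Time the early response in CFTR-blocked cultures before choosing a fitting window. In human bronchial cultures, S0859 causes a small, short-lived rise ahead of its modest inhibition, and blocking CFTR leaves that rise present. A fit from addition confounds the two.

Give matched cultures amiloride to suppress sodium absorption, 10 µM CFTRinh-172 to block CFTR, 100 µM CPT-cAMP as stimulant and bumetanide to suppress chloride uptake. Follow with S0859 or solvent, displaying secretion as positive. Treat test cultures alike, but reserve CFTRinh-172 until last and let the current steady before S0859.

Try fitting I(t) = I∞ + A·exp(−t/τ) once the transient is over. This gives the plateau I∞, amplitude A and apparent time constant τ. Allow approximate subtraction of the blocked trace only when it regains baseline, because a lasting drop is real inhibition.

Neither adjustment is proven for rate measurements, so require a second fit starting later. Release τ when it is stable and most of the decline follows the transient. Otherwise, give the user only the plateau inhibition.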